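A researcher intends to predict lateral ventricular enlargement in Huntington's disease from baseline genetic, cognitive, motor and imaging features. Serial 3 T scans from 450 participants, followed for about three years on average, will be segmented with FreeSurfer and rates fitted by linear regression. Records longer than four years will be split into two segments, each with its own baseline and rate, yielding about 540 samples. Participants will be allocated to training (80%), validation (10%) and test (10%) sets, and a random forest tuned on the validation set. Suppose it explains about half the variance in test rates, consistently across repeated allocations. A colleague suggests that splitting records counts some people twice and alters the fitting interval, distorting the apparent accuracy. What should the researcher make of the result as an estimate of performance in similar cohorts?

Going from 450 people to 540 samples means that about 90 people contribute twice. Their two segments share genetics and anatomy, so placing one in training and the other in testing could flatter the model. Here, however, allocation is by participant, which keeps both segments together. A test set holds about 45 people and 54 samples, with roughly nine people counted twice. Those people carry a third of the weight instead of a fifth, and would have to be dramatically more predictable than the others to move the result much.

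The fitting interval can be sized up similarly. As rough assumptions, take a segmentation error of 0.5 mL per scan and a between-person standard deviation in enlargement of 1 mL per year. Annual scans then give a slope error of about 0.35 mL per year over two years, 0.22 over three and 0.16 over four. Noise thus contributes roughly 2–11% of the variance in rates. Split segments also last about as long as the typical record, and any added noise tends to lower accuracy. Enlargement does not approach a ceiling over such periods, and modest acceleration is better accommodated by shorter segments.

The baseline scan also contributes to both a predictor and the fitted slope, so its error could create a spurious association. However, an error of roughly 0.5 mL is tiny beside between-person volume differences of 10 mL or more, leaving the forest almost nothing to exploit.

The researcher can therefore accept about half the variance explained as a reasonable estimate for new participants from similar cohorts, with comparable imaging and follow-up of roughly two to four years. Uncertainty should be calculated by resampling participants, keeping their segments together. Rescoring with first segments only would answer the colleague directly, and is likely to give much the same figure.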